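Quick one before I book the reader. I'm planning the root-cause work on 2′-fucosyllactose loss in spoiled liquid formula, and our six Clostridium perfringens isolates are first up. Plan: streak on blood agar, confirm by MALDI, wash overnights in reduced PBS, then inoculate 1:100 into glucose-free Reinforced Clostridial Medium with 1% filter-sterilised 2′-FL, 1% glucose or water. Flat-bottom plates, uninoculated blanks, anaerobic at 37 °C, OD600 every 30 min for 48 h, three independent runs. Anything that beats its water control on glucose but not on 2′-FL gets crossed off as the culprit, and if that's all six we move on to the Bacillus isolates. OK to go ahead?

Your complaint is missing 2′-FL, while the reader reports extra biomass, so it matters whether you could have one without the other. The sugar should reach the wells intact, since filtering avoids heat damage, and washing plus dilution leaves little carried-over nutrient. Glucose-free RCM still supports growth on peptides, yeast extract and any starch, but the water control captures that, and the glucose arm shows whether a sugar benefit is detectable. Lysis could lower late readings, though half-hourly curves will catch the peak.

The harder question is what happens when the sugar meets the cells. C. perfringens can carry fucosidases that remove α1,2-linked fucose from mucins, and 2′-FL has the same linkage. A single cut destroys it, whether or not the fucose and lactose are then eaten. Since this species normally ferments lactose, rapid cleavage probably would boost growth. But slow cleavage, or enzyme released as cells stop growing and lyse, could remove much of the 2′-FL while the curve looks just like water.

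The amounts make this more worrying. Your wells contain 10 g/L, whereas formula typically contains roughly 0.2 to 2 g/L, so activity sufficient to empty a bottle might barely register above the RCM background. Formula also supplies abundant lactose, so the culprit never needs to grow on 2′-FL to destroy it. Your rule could therefore clear the responsible isolate.

Book the reader, but make two changes. First, measure residual 2′-FL in the 48-hour supernatants by HPAEC-PAD or LC-MS, against uninoculated 2′-FL medium incubated alongside. Second, before crossing off any isolate, confirm with the same assay that it leaves 2′-FL intact when grown in the formula itself, where enzyme expression may differ. I can't say whether your isolates cleave without benefiting, but I am confident that OD alone cannot exclude them.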